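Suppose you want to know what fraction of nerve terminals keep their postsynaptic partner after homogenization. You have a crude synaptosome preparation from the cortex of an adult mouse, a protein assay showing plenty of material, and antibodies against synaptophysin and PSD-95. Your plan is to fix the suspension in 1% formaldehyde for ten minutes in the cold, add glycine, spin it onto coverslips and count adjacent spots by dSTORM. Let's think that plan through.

The first thing I would change is the fixative. Formaldehyde clumps suspended synaptosomes, even when you keep it brief, cold and quenched. Its reactions are reversible, so particles probably keep linking up after the glycine goes in. A terminal stuck to a stranger's postsynaptic density looks like a synapse, and throwing out big clumps won't remove it.

So use EGS, ethylene glycol bis(succinimidyl succinate). It bonds stably to amines, and glycine shuts it off for good.

Start with the coverslips. Rinse them in ethanol, treat them with 1% aminopropyltriethoxysilane for 20 minutes at 60°C, rinse three times in water, and dry them. Resuspend your synaptosomes in ice-cold PBS, since Tris would consume the EGS, and pass them once through a 27-gauge needle. Make fresh 100 mM EGS in dry DMSO, add it to 2–2.5 mM, and wait 10 minutes. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.

Now leave the suspension on the glass for an hour. Why no spin? The particles are negative and the glass is positive, so they attach by themselves. Rinse twice with PBS, permeabilize with 0.05% Triton X-100 for 10 minutes, block and stain.

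Can you count yet? No, because even unfixed synaptosomes aggregate, especially when pelleted or kept waiting. Minimize both, and run three checks. First, compare sizes in brightfield with an unfixed aliquot at the same density. They should match, and you should look, because the evidence for EGS is qualitative. Second, plate a dilution series and choose a loading where chance neighbors are rare. Neither check excludes aggregates that were already there. So, third, dye two aliquots different colors and mix them before processing. Particles carrying both colors warn you that some of your synapses were made in the tube.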